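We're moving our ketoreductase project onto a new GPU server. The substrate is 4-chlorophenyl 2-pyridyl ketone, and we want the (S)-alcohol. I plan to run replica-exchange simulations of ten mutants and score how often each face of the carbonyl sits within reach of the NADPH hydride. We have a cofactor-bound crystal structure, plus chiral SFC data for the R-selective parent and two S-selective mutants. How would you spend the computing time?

Spend it on quantum chemical models of the two hydride-transfer transition states. Your carbonyl carbon bears two aromatic rings, whose crowding and conjugation change as the bond forms. Classical simulations stop short of that geometry, so even perfectly converged counts of reactive poses could favor the wrong face.

Build a 300–350-atom cluster containing the ketone, the nicotinamide portion of NADPH, the catalytic residues and the pocket walls. Set protonation from the mechanism, cap with hydrogens, and anchor selected edge atoms. Optimize the reactant complex and both transition states at B3LYP-D3(BJ)/6-31G(d,p), starting from several poses. Add zero-point and SMD corrections (dielectric constant 4) from that level to 6-311+G(2d,2p) energies.

With ΔΔE = E(R-forming) − E(S-forming), the excess of S is approximately tanh(ΔΔE/2RT). Choose mutants with large positive gaps and accessible barriers.

The evidence behind this advice is slim and comes from epoxide hydrolysis, so start with your three measured enzymes. Both reversals should come out correctly, and the errors will show which gaps are too close to call. Pose counts must pass the same test before they eliminate anything.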